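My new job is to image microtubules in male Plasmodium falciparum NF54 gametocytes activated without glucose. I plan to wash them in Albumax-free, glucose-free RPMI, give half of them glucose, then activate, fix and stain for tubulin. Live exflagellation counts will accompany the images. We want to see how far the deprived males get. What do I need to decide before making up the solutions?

A rushed set of images would risk blaming glucose for a failure caused by taking away serum. In this medium, serum-free NF54 exflagellates unpredictably even with plenty of glucose, which would leave me no dependable picture of normal development. The cells likely need something else that serum provides.

I can't use 10% either, because my supposedly starved males would exflagellate fully. The level I want is 0.1%, where exflagellation is complete with glucose and absent without. By my estimate it contributes 5 µM glucose, well under the roughly 100 µM that gives half the response.

That means 10 µL human serum per 10 mL, with 2 g/L glucose in the fed arm only. I'll do three warm washes in each arm's medium, then activate in it at room temperature with 100 µM xanthurenic acid. At 20 minutes I'll count centres against a sample given glucose and 10% serum. Round cells won't tell me that gametes formed, since deprived males round up too.

I'll make every wash and both activation solutions with 0.1% serum, and fix cells from those tubes.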